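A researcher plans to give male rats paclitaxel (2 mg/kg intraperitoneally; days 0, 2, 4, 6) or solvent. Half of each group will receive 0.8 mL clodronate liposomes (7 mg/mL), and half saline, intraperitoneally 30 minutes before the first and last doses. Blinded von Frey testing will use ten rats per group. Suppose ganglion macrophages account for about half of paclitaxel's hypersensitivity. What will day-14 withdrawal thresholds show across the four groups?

The control for clodronate liposomes is saline, so the treated rats receive lipid as well as clodronate. Could the carrier itself alter macrophages, or soak up lipophilic paclitaxel injected into the same cavity 30 minutes later?

To change the pattern, it would have to cause a lasting change in sensitivity or substantially reduce nerve exposure to paclitaxel. Ordinary carrier liposomes have modest, transient effects on phagocytes, whereas clodronate kills the cells that engulf them, and testing comes eight days after the last injection. Some paclitaxel may partition into the lipid, but that association is reversible and competes with the drug's solubilising vehicle and with protein binding. Only two of the four doses follow a liposome injection. Neither carrier effect is likely to rival macrophage depletion, and the solvent plus clodronate group would reveal any shift in normal sensitivity.

On day 14, the solvent plus saline rats should remain near their baseline thresholds. The solvent plus clodronate rats should look much the same, because depleting macrophages has little effect on normal mechanical sensitivity. The paclitaxel plus saline rats should have the lowest thresholds, with hypersensitivity well established. The paclitaxel plus clodronate rats should be intermediate, because depletion during dosing blunts macrophage accumulation in the ganglia while leaving the other mechanisms of neuronal injury in place.

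As a rough illustration, if both solvent groups withdraw at 15 g and paclitaxel lowers this to 5 g, adding clodronate would give about 9–10 g. Protection may fall somewhat short of half if depletion is incomplete or macrophages have begun to return. Ten rats per group gives a reasonable chance of detecting a difference of that size, tested as the interaction between paclitaxel and clodronate.

The expected result is partial protection, with clodronate preventing up to about half of the fall in threshold.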